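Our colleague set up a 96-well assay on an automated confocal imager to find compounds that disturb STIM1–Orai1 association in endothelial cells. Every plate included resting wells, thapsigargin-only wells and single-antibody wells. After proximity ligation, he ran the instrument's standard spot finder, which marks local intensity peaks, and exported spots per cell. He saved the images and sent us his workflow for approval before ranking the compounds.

Review: The ranking should wait. Peak finding discards size, and these clustering proteins can yield bigger spots with no gain in number, so unchanged counts could hide changed association. Segment the saved images with a common threshold, keeping large objects whole. Extract each cell's count, integrated intensity and mean spot area (total spot area divided by count). Findings on counts vary between laboratories for untested reasons, so test all three on this instrument. Commit to the one that most consistently separates thapsigargin-only from resting wells, and then rank the compounds.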